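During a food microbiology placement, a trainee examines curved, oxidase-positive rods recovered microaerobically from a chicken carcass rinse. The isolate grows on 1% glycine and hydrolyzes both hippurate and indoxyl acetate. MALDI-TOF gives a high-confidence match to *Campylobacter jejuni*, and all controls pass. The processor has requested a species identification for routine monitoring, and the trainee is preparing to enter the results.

**1. When is growth on 1% glycine a reason for further testing?**

It needs following up when it is being used to distinguish the subspecies of mammalian *Campylobacter fetus*. Subsp. *venerealis*, including biovar intermedius, may grow at up to 1.1% and so be mistaken for subsp. *fetus*. A laboratory lacking genetic typing should then test a range of concentrations and reserve a presumptive *fetus* identification for isolates growing above 1.1%.

**2. Does that concern apply to the carcass isolate?**

It does not, because this organism is *C. jejuni*, as the mass spectrum and hippurate reaction both indicate. The 1.1% boundary concerns two subspecies of a different species. Here, growth at 1% is simply an expected trait, and no choice between *fetus* and *venerealis* depends on it.

**3. What should the trainee do next?**

The trainee should record the glycine test as positive at 1% and report *C. jejuni* through the normal procedure. The findings agree and answer the processor's question, so additional glycine plates would add nothing.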